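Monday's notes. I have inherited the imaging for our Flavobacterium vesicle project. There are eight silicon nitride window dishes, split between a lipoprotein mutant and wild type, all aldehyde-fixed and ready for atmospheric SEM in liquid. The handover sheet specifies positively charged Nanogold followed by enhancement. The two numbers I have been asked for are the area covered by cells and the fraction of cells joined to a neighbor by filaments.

Getting gold evenly onto the cells and filaments matters most, so I will rinse off the fixative and cover each window completely with 6 µM positively charged 1.4 nm Nanogold for 20 minutes. Then I will wash with distilled water, enhance for 10 minutes and wash again.

Does the project's subject change anything? Gold alone becomes a problem when released vesicles are being counted, since they can stay indistinct beside perfectly clear cells. That job needs the membranes built up with osmium, thiocarbohydrazide, more osmium, uranyl acetate and lead. Neither of my numbers involves seeing a vesicle, though. I need cell boundaries and filaments, and enhanced gold shows both. The handover sheet is right as written.

I will image at 30 kV in about 10 mg/mL glucose to scavenge radicals, choosing field positions in advance. Both strains get the same magnification and the same definition of a connection. I will summarize coverage and connected cells for each dish, noting that they describe the layer next to the film.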